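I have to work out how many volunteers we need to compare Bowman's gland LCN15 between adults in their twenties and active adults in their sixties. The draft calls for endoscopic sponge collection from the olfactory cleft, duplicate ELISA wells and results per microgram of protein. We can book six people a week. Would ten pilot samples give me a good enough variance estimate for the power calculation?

Before counting people, I should ask what the variance would describe. We are taking fluid from a place where two tissues meet and treating all its protein as the product of one. If the unwanted tissue contributes heavily, the ratio follows the mixture, and replication merely measures that mixture more precisely.

Our sponge would probably collect mostly respiratory mucus, since the olfactory lining is patchy and deep in the cleft. That explanation is untested, but the low LCN15 ratio is what I should expect. Any age difference in respiratory protein would also enter the comparison. I could size the whole project around variation that has little to do with the glands.

The collection method therefore has to change before the pilot. A small head-down lavage gives around tenfold better LCN15 enrichment, on modest evidence, even though the sponge wins on placement and protein concentration.

I'll confirm that recruits can kneel with their foreheads on the floor. They will hold that position for one minute with 1 mL of 37°C saline in a nostril, then stand so that we can catch and snap-freeze it. A ten-minute respiratory sponge from each will let me check enrichment. Then I'll calculate numbers from the spread of the lavage ratios in both age groups.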